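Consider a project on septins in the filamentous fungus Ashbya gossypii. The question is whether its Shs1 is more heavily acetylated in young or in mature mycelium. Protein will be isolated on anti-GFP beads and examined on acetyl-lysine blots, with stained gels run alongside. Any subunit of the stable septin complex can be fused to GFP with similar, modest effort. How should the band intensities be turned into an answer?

Within the linear range of a blot, the signal is approximately S = k × N × a. Here N is the amount of target, a is its average detectable acetylation, and k reflects the antibody and exposure. A stained gel gives an intensity P proportional to N, so S/P tracks a among samples processed together.

That division corrects for loading, but a still belongs to whichever molecules were recovered. If a tag alters their acetylation, or selects a poorly modified pool, the error survives the division. Nor must it be equal at both ages.

In budding yeast, C-terminal GFP or even triple-HA on Shs1 sharply reduces the acetyl-lysine signal. This is not established for Ashbya, but with a stable partner so easy to tag, there is no reason to accept the risk.

The handle therefore belongs on Cdc11. Purify untagged Shs1 through Cdc11-GFP at both ages, resolve its band, and confirm it against a strain lacking Shs1. Report mature S/P divided by young S/P as the change in acetylation of Cdc11-associated Shs1.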